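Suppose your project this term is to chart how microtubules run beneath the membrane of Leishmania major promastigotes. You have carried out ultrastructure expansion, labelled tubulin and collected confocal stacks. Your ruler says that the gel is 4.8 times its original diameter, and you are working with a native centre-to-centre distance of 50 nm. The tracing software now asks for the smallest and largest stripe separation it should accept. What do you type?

Most people multiply, get 240 nm, and bracket it tightly. That can exclude the entire array, since expanded L. major corsets repeat at roughly 310–470 nm. A structure need not follow its gel, probably because composition affects swelling. Its relative Trypanosoma brucei makes the point well. There, gel, body length and nicely round axonemes agree on about 4.7-fold, yet the corset repeats at around 300 nm, which implies sixfold.

So let your own cells supply the number. Pick ten or so level regions close to the coverslip, and make an average projection of the corset planes alone. Take each Fourier transform and look across the microtubules, from 0.8 to 2 times the prediction. Here that means about 190–480 nm, and you should go further if the band touches an edge. Convert its limits with period = 1/frequency. Back-transform with only that band, then without it, and the stripes should appear, then largely vanish.

Now type limits centred on your measured mean and covering your regions' spread. Quote both the gel factor and period divided by native spacing.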